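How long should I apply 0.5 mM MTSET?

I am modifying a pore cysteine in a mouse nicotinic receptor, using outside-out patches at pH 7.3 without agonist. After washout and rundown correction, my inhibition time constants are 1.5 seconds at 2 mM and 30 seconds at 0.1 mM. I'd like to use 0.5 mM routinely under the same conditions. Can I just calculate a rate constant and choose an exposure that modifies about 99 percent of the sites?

Best answer: Yes, and 30 seconds should do it.

That calculation goes wrong when modification approaches a maximum rate, as can happen if millimolar reagent has to wait for a slow conformational change to expose the cysteine. The sign is that a large dilution produces only a modest slowing, leaving a positive intercept when you plot the time constant against inverse concentration.

Your numbers already settle this. A twentyfold dilution lengthens your time constant twentyfold, so the line passes through the origin and there is no appreciable floor over this range. Your proposed concentration lies between the two you measured, with the same pH and receptor state.

Go ahead with k = 1/(τC). Either measurement gives about 330 per molar per second. At 0.5 mM, τ = 1/(kC) comes to 6 seconds. The modified fraction after time t is 1 − exp(−t/τ), so five time constants take you just past 99 percent. Make up the MTSET immediately before use, as usual, because it hydrolyzes in buffer.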